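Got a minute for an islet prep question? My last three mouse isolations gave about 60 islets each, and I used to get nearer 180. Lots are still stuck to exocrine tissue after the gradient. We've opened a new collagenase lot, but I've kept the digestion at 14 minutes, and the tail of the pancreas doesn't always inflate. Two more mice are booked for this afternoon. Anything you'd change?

My best bet is underdigestion, because islets still attached to exocrine tissue get dragged into the gradient pellet. The new lot may be weaker, and poor inflation compounds that, especially as the tail is rich in islets.

This afternoon I'd change the following:

- Compare the lots' certificates and match activity rather than weight. Make the enzyme fresh in cold HBSS containing calcium.
- Check that the clamp seals the duct at the duodenum, then inject 2 to 3 mL slowly, with the needle tip short of the pancreatic branches. If the tail stays flat, inject it directly at several spots.
- Digest the mice separately at 37°C. Check the first at 14 minutes, then every 2 minutes, stopping when gentle shaking gives a fine, sandy suspension. Quench with ice-cold HBSS containing 10% serum, and use that result to time the second.

Look at a drop before the gradient. Intact islets with attached acini need longer, whereas ragged, fragmented ones are overdigested. If you have any old lot left, using it on the second mouse is a useful comparison, provided both inflate well.

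Keep the pellets until you've counted. Dithizone stains trapped islets red in a test aliquot, and you can handpick from the remainder. If the pellet holds plenty of clean, free islets, replace the gradient medium and check its temperature.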